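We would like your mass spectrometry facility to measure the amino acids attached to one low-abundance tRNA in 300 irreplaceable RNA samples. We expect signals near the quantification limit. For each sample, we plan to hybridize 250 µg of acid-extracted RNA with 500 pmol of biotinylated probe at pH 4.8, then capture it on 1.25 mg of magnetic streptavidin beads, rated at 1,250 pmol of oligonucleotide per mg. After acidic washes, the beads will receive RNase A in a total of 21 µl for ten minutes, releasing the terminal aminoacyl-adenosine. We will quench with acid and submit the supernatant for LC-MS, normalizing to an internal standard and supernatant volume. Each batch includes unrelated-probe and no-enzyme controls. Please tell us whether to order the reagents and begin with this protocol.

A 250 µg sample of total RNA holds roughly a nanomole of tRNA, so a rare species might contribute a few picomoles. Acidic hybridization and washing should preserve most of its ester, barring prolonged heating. The beads can bind about 1,560 pmol, three times the probe supplied. What does that surplus buy? About 0.4 mg is rated to hold all 500 pmol, and 0.5 mg leaves a margin, so the remainder should capture little additional tRNA.

It could cost signal, however, because release happens on those same beads. Putting 1.25 mg in 21 µl makes a slurry of about 60 mg per ml. The enzyme has ten minutes to work through it, and a few picomoles of product must then escape a large surface and the liquid held in the pellet. Slower digestion, adsorption or trapping could each lower recovery. Which would dominate, and by how much, is unknown, but near the quantification limit even a twofold loss could ruin the measurement.

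The planned controls would reveal nonspecific capture or background, yet stay blank however poor the recovery. Neither the internal standard nor the volume correction can restore product that never reached the supernatant.

The decision is to order pilot quantities only and keep the 300 samples frozen. Split one expendable RNA preparation and compare 0.25, 0.5 and 1.25 mg of beads in triplicate, holding RNA, probe and digest volume constant. About 0.5 mg is the expected choice. Place the full order for the smallest mass that gives near-maximal, quantifiable signal, and use it for every sample.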